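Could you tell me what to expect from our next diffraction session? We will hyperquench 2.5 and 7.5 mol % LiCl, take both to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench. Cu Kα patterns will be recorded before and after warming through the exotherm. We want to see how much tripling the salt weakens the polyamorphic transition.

You are using the distance between two states as a measure of what connects them. That distance can stay large even after the mechanism has changed, since ordinary recovery from compression also opens up a glass.

I would expect a substantial halo shift in both samples. The dilute one should be transforming. The saltier one probably just becomes mobile near 140 K and lets its densification go. You might conclude that salt hardly weakens the transition when it may have abolished it. This isn't seen uniformly across labs, so verify it on your material.

Save some of each for calorimetry at 30 K/min, along with a concentrated reference. Pass just beyond the exotherm, anneal at 128 K for 30 minutes, cool and rescan. At 2.5 mol %, you should find a glass transition near 120 K, then a different, faint one at 128–136 K. At 7.5, relaxation should give the reference's large step near 140 K both times. The missing lower transition is the essential evidence, as the rescan cannot establish relaxation alone. During the session, record every 2 K, and see whether a jump or a drift backs up each assignment.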